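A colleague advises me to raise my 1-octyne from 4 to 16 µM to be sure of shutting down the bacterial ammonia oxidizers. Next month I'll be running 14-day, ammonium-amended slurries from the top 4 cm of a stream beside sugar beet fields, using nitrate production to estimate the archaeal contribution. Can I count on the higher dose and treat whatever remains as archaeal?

No. Bacteria in such slurries grow through 4 µM even when it is replenished, which inflates the apparent archaeal contribution. Raising the dose is the first thing to try, but it has not been shown to stop them while sparing archaea.

Run a series, say 0, 4, 8 and 16 µM, measuring nitrate plus nitrite and initial and final bacterial amoA. Look for a dose that prevents bacterial growth while the untreated bacteria multiply. Until you have one, with evidence that archaea tolerate it, call the remainder "octyne-resistant nitrification".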